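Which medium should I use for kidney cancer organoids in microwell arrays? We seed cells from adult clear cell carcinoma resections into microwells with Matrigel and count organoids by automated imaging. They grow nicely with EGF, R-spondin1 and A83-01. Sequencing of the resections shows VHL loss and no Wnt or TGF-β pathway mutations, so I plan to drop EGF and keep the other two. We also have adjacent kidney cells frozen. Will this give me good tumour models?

Counts like yours arise from both tumour cells and normal epithelium carried over from the resection, and your plan risks favouring the latter. Despite making their own EGFR ligands, these tumours generally need added EGF. They usually manage without A83-01 and R-spondin1, which help normal kidney grow. So keep EGF and remove those two. Because mutations can mislead, confirm this by seeding tumour and adjacent kidney in parallel arrays and withdrawing each factor singly. After two weeks, divide each count by that sample's complete-medium count. Choose omissions that leave tumour near one while normal falls.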